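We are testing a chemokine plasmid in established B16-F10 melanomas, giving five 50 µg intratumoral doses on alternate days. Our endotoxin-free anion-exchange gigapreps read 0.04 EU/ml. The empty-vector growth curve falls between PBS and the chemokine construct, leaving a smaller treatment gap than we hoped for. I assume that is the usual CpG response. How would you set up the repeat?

Clean both plasmids again before using more mice. Your Limulus reading leaves room for bacterial stimulants it does not detect, and these may explain most of the vector's effect. Use endotoxin-free reagents throughout.

1. Equilibrate Triton X-114 against ten volumes of TE, pH 8.0, for six hours at 4°C and overnight at 37°C. Save the bottom layer, completing three rounds.
2. Adjust the DNA to 0.8 mg/ml in TE and 0.3 M sodium acetate, pH 5.2.
3. Vortex with 0.03 volumes of detergent. Incubate on ice for 15 minutes, then at 37°C for ten.
4. Spin for two minutes at 400 × g at room temperature, because cold remixes the layers. Collect the top one, and perform three extractions altogether.
5. Precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

Support for this comes from one laboratory, so pilot PBS against extracted and unextracted vector, matching batch, dose, and supercoiled fraction. Pursue DNA sensing if the growth delay remains. In the full repeat, judge extracted construct against extracted vector.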